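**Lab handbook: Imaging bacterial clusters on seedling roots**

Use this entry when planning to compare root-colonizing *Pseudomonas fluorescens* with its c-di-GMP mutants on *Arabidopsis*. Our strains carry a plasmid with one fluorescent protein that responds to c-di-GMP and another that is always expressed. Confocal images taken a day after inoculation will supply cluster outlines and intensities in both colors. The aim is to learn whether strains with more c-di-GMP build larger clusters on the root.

1. Prepare a version of every strain with constitutive GFP alone. Sensor images can misrepresent clustering: in squid, high-c-di-GMP *Vibrio fischeri* carrying pFY4535 forms small, diffuse groups instead of aggregates, although that sensor works in culture. Whether this happens on roots is not established.
2. Inoculate separate seedlings with the GFP and sensor versions, matching dose and imaging time so that only the construct differs.
3. Begin with the highest-signal strain, then cover the rest, because a match in wild type cannot vouch for a mutant.
4. Compare cluster area, number and compactness, including roots without clusters. Use enough seedlings to reveal ordinary variation.
5. Where the versions disagree, image a third carrying constitutive mCherry to identify the outlier. If it is the sensor version, report the plain-label morphology and withhold that strain's root c-di-GMP value, since abnormal clusters may not represent normal ones.
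6. Where they agree, use the sensor clusters. Outline them in the constitutive channel, subtract each channel's background, and report responsive signal divided by constitutive signal as a relative reading.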